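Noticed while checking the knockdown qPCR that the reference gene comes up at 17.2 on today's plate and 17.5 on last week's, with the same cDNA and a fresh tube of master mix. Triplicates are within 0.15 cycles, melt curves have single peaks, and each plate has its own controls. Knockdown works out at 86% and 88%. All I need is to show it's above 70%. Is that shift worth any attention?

No, a shift of 0.3 cycles is ordinary variation between runs, especially with a fresh tube of master mix. Knockdown is calculated against the controls on the same plate, so a shift shared by the samples cancels out, as your 86% and 88% show.

You also have plenty of margin. Your result would have to be wrong by more than a full cycle in ΔΔCt to fall to 70%, and even if the whole 0.3 cycles counted against you, knockdown would still be about 83%.

There is no need to rerun it. Report about 87% knockdown, counting the two plates as technical repeats because they used the same cDNA.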